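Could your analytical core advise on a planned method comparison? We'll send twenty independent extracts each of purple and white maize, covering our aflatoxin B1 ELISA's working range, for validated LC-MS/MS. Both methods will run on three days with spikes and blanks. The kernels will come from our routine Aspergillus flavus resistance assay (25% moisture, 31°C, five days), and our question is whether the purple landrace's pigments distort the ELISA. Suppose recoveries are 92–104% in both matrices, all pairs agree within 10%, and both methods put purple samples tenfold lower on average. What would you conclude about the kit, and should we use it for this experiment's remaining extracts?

Purple and white maize are different matrices, and pigments carried into an extract could plausibly alter antibody binding, enzyme activity or absorbance. Your design treats them separately, though, and compares each against a method that identifies aflatoxin B1 by retention time and mass. If pigment were creating a tenfold error in the ELISA, the purple pairs would not agree within 10%.

Could both methods be biased together? Ion suppression can affect LC-MS/MS, but it would have to mimic an unrelated immunoassay error sample by sample, and recoveries of 92–104% in both matrices argue directly against it. Spiked toxin can be easier to extract than toxin formed within a kernel, but that concerns extraction, upstream of whether the kit reads an extract correctly.

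Might interference vary with concentration, so that it matters only in the lower purple samples? The extracts cover the working range, and agreement holds for every pair, so no average is concealing a poor low end. Twenty independent extracts per type also sample variation in pigment load, while three days of runs address the chance of one fortunate plate. Cross-reaction with other aflatoxins would appear as an ELISA excess over the B1-specific result, and no meaningful excess appears.

Are the remaining extracts like the ones tested? They come from the same experiment, with the same maize types and the same moisture, temperature and incubation time. The comparison therefore already includes the fungal metabolites and kernel changes produced by five days of infection. Other landraces or processed grain might behave differently, but you are not proposing to measure those.

On those results, I would conclude that the pigments do not materially distort this kit under your conditions, and that the purple extracts really contain about tenfold less aflatoxin B1. Whether pigment causes that reduction is a separate biological question. Use the ELISA for the remaining extracts.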